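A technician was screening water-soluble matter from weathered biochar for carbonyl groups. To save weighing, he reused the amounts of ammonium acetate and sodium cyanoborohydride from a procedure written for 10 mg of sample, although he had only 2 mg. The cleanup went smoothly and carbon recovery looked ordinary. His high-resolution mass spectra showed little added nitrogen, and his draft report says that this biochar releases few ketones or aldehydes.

The conclusion is premature. Shrinking the sample raised his reagent equivalents fivefold, and such an excess can cut nitrogen labeling roughly in half. An overdosed spectrum resembles an underdosed one, and normal carbon recovery does not rule the problem out. Whether biochar extracts behave this way is uncertain, since the effect is unexplained and known from little material, but he can check directly.

He should multiply sample milligrams by oxygen mass fraction and divide by 16 to get millimoles of oxygen. On that basis he should repeat the 48-hour reaction with acetate/hydride equivalents of 2/0.4, 10/2 and 50/10, alongside replicate vials lacking both. Acidification belongs in a fume hood, where any hydrogen cyanide is removed. The right dose is the one at which nitrogen-containing formulas claim the most intensity and the extract holds the most nitrogen. If a smaller dose wins, his weak signal was at least partly an artifact.

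Further conversion should come from up to a week of stirring, which costs recovered carbon. Even then, his report can give only an approximate floor on carbonyl abundance.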